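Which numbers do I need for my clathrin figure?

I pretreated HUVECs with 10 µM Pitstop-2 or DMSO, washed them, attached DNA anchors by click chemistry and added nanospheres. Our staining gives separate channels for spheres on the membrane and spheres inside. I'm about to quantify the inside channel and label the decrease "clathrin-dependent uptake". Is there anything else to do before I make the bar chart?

Quantify the membrane channel too, and expect it to drop along with the internal one. Inhibitor pretreatment can cut binding despite click anchoring, so your bar could count spheres that never attached as blocked.

Plot background-corrected Pitstop/DMSO ratios for both channels. Comparable decreases could just mean less attachment, whereas a much deeper internal decrease points to impaired entry. Since uptake doesn't track binding proportionally, confirm against DMSO cells given fewer spheres to match the surface signal. Evidence for this effect is limited, so let your membrane channel tell you its size.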